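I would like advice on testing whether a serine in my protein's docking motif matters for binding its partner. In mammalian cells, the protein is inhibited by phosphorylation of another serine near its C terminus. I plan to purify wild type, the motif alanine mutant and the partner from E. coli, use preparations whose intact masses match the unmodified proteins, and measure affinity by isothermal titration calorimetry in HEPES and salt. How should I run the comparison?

Compare wild type directly with your single mutant. An inhibitory site complicates mapping in cells, where a motif substitution can increase its phosphorylation and suppress binding indirectly. Your proteins will start unmodified, and the buffer contains no ATP, so they will stay unphosphorylated. That site's phosphorylation cannot explain any difference, and you do not need a double mutant.

1. Dialyze all three proteins against the same batch of buffer and measure their concentrations carefully.

2. Check that the mutant resembles wild type by size-exclusion chromatography and thermal unfolding, to catch aggregation or a disturbed fold.

3. Titrate the partner into each version at the same temperature. Titrate it into buffer as well, to measure the heat of dilution.

4. Fit the corrected heats for affinity and stoichiometry, and repeat with independent preparations. If a trace is flat, try a second temperature, since binding sometimes produces little heat.

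If the mutant binds well, call the serine nonessential. If it is folded but binds more weakly, report that the serine contributes to binding and give the change in affinity.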